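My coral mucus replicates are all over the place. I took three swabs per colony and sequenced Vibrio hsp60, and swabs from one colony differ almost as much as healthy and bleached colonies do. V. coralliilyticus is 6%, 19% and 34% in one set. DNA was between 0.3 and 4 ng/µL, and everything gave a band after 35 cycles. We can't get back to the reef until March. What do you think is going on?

My best bet is that too few Vibrio templates are entering each PCR. Much of that DNA will be from the coral and its symbionts, and 35 cycles can turn a handful of copies into a good band with nearly random proportions. Real patchiness across the colony comes next, then differences in how much tissue each swab collected.

To separate these, take about six extracts, including that set, and sequence three independent PCRs from each, alongside blanks. Vibrio qPCR would help too, as you want at least several hundred copies per reaction.

- If repeats of one extract disagree, it's PCR sampling noise. Use more template, concentrating it if necessary, and pool three to five reactions.
- If repeats agree but swabs differ, it's patchiness or collection. Average the swabs, keeping the colony as your unit of replication.
- If a tenfold dilution amplifies as well or better, inhibitors are contributing, so clean up the extracts.

Before spending any DNA, check whether the weakest extracts are the worst outliers. If copies are too scarce to rescue, report detection or species-specific qPCR counts instead of percentages. Healthy and bleached colonies may also simply differ little.

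In March, collect more mucus by syringe from consistent positions, and sample more colonies if you can.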